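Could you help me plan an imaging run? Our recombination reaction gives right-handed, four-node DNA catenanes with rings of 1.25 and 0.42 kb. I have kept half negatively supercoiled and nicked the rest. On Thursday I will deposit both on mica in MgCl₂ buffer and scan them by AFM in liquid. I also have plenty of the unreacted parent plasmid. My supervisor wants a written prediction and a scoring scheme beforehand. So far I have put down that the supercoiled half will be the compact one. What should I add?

First, reverse your prediction, because the nicked half is likely to be more clustered. On Mg²⁺-treated mica, small supercoiled DNA loses most of its plectonemic crossings as writhe shifts into twist. Meanwhile, right-handed linking induces positive writhe in the large ring. When nicked, that ring readily folds into a positive loop encircled by the small one. Negative supercoiling opposes this fold.

Next, image your parent plasmid, nicked and supercoiled, in Thursday's buffer. If few supercoiled crossings survive, keep the reversed prediction. It rests on one geometry close to yours, and the mechanism is plausible but unconfirmed.

Score every catenane before discarding untraceable ones, or you will selectively lose clusters. Count crossing regions and their branches, and assign open, taut, bow-tie, clustered or unclassified.

Finally, check topology where crossings are separated. Scan at 0.5–1 nm per pixel and require contour lengths within about 7% of expectation. At each crossing, the duplex whose height profile has the greater full width at half maximum lies on top. Distrust calls where 1 − (smaller width / larger width) falls below about 0.26.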